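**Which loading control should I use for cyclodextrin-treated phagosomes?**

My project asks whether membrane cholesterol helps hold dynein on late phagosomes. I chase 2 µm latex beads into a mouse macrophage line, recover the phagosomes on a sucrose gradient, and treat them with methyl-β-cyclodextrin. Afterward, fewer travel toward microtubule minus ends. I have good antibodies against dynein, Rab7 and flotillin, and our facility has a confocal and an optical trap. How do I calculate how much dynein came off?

**Best answer:** Most people would divide dynein by Rab7 or flotillin, but cholesterol extraction removes about half of both while dynein stays put. A normalized signal is the fraction of target retained divided by the fraction of reference retained, so you would get 1/0.5 = 2 with no change in motor number. Your movies tempt you toward the opposite mistake, because transport can fail with the motors still aboard.

1. **Measure dynein per phagosome.** This matters most. Treat aliquots with 0, 10, 20 and 30 mM cyclodextrin for 15 minutes at 22°C. Wash them, then equalize bead numbers by optical density at 600 nm against a bead standard curve. Quantify each protein separately within the blot's linear range, and trust a reference only if its signal per bead holds steady. Confirm cholesterol removal with filipin.

2. **Examine its distribution.** Immunostain dynein and, working blind, trace confocal intensity around at least 20 phagosomes per condition. Each trace's mean reports amount and should agree with your blot. Its standard deviation reports patchiness. A smoother trace with the same mean suggests that clusters have dispersed, although diffraction hides fine detail.

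3. **Test performance.** Score motile fraction and velocity, then use the trap to measure time above half-maximal load at matched stall forces. Weakened teamwork means fewer movers and shorter stalls, with normal speed in those still moving. Give dynein-coated beads the same treatment to exclude direct inhibition.

4. **Distinguish the causes.** Cyclodextrin both scatters dynein and removes Rab7, so either could impair transport. Repeat the assays with a treatment that breaks up clusters without extraction, such as purified lipophosphoglycan, and verify that cholesterol, Rab7 and dynein all remain.

Reports from different labs conflict, so let step 1 settle retention in your preparation. Repeat it if you switch to other motors, other organelles, longer incubations or intact cells.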